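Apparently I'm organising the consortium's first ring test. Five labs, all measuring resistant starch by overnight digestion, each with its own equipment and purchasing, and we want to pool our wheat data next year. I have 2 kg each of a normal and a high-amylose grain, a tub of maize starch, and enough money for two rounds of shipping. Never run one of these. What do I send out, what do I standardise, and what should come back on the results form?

Use round one to find the differences between labs, and round two to confirm you've fixed them. First, reserve one lot of pancreatic α-amylase for everyone, covering both rounds and next year. Lots with the same labelled activity can shift wholemeal results as much as twofold while starch and kit controls barely move. The shift varies between flours, so a common correction is unsafe.

1. Mill each grain centrally to pass 1 mm, mix thoroughly and seal in 10 g portions. Check uniformity by testing ten packets of each in duplicate.
2. Send the shared enzyme and two blind-coded packets of each flour and the maize starch. Ordinary maize starch has little resistant starch, so add a kit control from one lot.
3. Standardise the protocol, especially sample weight, enzyme lot and activity, 16 hours at 37 °C, tube type and orientation, shaking, centrifugation in g and decanting. Request duplicates on three separate days.
4. Supply one spreadsheet for weights, moisture, volumes, raw absorbances (including blanks and standards), dry-basis results, reagent lots (including the α-amylase bottle's), shaker type and speed, actual times and temperatures, analyst, date and deviations. Have a colleague trial it first.
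5. Agree on targets beforehand. For the high-amylose flour, I'd aim for CVs around 5% within labs and 10 to 15% between them. Judge the normal flour on absolute differences, since its values will be tiny.

If a lab stands apart, check its calculations, shaking and enzymes first. For round two, send recoded flours plus whole grain to test local milling. Freeze the spare flour airtight as a control for every run next year. How often lots differ is uncertain, so test any replacement alongside the original on both flours.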